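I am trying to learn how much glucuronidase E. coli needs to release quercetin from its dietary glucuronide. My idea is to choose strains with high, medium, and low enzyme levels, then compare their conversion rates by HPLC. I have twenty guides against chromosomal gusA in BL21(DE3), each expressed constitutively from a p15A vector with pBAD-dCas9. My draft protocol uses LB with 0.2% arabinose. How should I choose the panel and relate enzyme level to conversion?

Drop the arabinose from both strain selection and the HPLC cultures. Your curve needs a wide spread of enzyme levels, and 0.2% arabinose can make every strain a low-GusA strain, probably through catabolite repression. Treating the control identically will not bring the spread back. A vector like yours can make enough dCas9 uninduced for the best guides to cut activity about 100-fold.

1. Try a few promising guides first, choosing ones that bind the non-template strand within about 500 bases of the start codon. Add no-guide cultures with and without glucuronide, plus a gusA deletion if you own one.
2. Inoculate selective LB containing 1 mM p-nitrophenyl glucuronide (pNPG) at 1:50 from overnights. Add no sugar, and shake for three hours at 37°C.
3. Wash off the accumulated color, note OD600, and open the cells with SDS and chloroform.
4. Start reactions with 20 µL of cells and 80 µL of 1.25 mM pNPG in 20 mM HEPES, 150 mM NaCl, pH 7.5. Record A405 once a minute at 37°C.
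5. Convert the linear slope to units using 1000 × ΔA405 per minute / (0.02 mL × OD600). Induced control units over guide units gives fold knockdown.
6. Look for roughly 100-fold induction of the control, with good guides near the uninduced level, and then measure all twenty this way. Should every pilot guide be weak, raise arabinose from very low levels while confirming that control activity holds. No dose is known to be harmless.
7. Select strains evenly spaced in log activity, and plot quercetin formation per OD600 against units measured from the same cultures.

Use washed, permeabilized cells for the HPLC reactions too. These guides also repress the downstream transporter, so conversion by intact cells could reflect uptake. If you change the medium, host, or vector, repeat the pilot, because the leak may change.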